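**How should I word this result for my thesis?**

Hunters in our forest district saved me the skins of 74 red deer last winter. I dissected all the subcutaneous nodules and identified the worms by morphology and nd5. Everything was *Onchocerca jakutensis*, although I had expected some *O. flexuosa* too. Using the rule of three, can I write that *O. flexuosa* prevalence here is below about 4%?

**Best answer:** No. Skinning takes *O. jakutensis* nodules off with the skin but tends to leave *O. flexuosa* in the back-muscle fascia, so the hunters may have taken yours home with the venison. The limit is really about 3/(n × s), with n animals and detection probability s. On skins, s could be almost zero, so quote no limit. Report your *O. jakutensis* proportion and say that *O. flexuosa* was inadequately sampled and may be common. To settle it, identify worms from both the skin and its untrimmed carcass, searching from shoulder blades to sacrum, plus the thighs.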